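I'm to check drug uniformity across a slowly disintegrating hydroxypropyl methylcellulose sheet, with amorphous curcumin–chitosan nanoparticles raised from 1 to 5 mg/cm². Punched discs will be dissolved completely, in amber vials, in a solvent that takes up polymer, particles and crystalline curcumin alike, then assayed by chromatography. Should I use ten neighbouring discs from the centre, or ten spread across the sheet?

Light damage is the usual curcumin worry, but the amber vials cover that. What catches my eye is the heavy load in a lingering gel. In saliva, such a film can release fewer milligrams than a lighter one, probably through internal precipitation, and it takes a faster-disintegrating matrix to restore release.

That may well happen to this sheet. To distort my result, though, some drug would have to stay behind, unmeasured. I'm dissolving the whole disc, crystals included, so trapping can't affect the answer.

I'll take the ten spread across the sheet, since central neighbours would miss differences caused by uneven casting or drying. I'll include edges and centre, weigh and assay each disc, and report mean content per area with its relative standard deviation, as usual.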